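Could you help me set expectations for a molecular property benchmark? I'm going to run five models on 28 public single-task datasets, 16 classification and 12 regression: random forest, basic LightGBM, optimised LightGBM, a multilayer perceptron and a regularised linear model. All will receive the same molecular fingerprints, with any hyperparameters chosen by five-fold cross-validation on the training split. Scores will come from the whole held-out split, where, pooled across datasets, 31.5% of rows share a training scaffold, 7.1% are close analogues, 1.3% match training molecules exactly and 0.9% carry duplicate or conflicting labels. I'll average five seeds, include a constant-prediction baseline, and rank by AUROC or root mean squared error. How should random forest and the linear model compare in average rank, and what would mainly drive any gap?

Let's follow a held-out molecule. It becomes the same fingerprint for both models and plays no part in tuning. The linear model adds a fixed contribution for each fragment, while the forest routes it by combinations of fragments towards similar training molecules. The forest can therefore capture context and saturation that an additive model misses.

Could our molecule simply be recognised from training? Forests memorise well, but exact matches are only 1.3% of rows, and problematic labels affect 0.9%. Even perfect recall would improve root mean squared error by roughly 0.7% if those matches otherwise had typical errors. That could flip near ties, but it would need to be concentrated in many small datasets to drive the ranking.

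The 7.1% of close analogues may help the forest somewhat more, although the linear model also benefits from their shared bits. Sharing a scaffold, often just a common ring, hardly reveals a label.

We should expect random forest to have the better average rank, perhaps by roughly one place, mainly because it captures nonlinear, local relationships between structure and property. The linear model should still win some small or largely additive tasks. Rescoring without exact matches and close analogues will probably narrow the gap slightly while preserving the order.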